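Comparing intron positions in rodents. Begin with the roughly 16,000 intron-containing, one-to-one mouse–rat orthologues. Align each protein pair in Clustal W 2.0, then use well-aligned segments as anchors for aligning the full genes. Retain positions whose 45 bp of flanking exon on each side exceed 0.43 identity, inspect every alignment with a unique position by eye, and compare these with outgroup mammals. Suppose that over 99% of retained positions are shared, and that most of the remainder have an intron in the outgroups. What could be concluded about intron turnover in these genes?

An apparently unique intron could arise if the alignment program displaced a shared position. Mouse and rat proteins are generally so similar, however, that different programs disagree mainly around gaps and poorly conserved segments. Anchoring, the flanking identity filter and inspection of every unique position address those cases. Overturning the overall result would require many distinct introns to be falsely aligned at the same position, which is implausible at this divergence.

The two genomes may also differ in assembly and annotation quality, and such errors would not cancel. A missing or misassembled intron in one species would resemble a loss, because the outgroups would still have it. Aligning the full genes helps by showing whether the exons really abut in genomic DNA. Residual errors could affect the exact count or a comparison of mouse and rat rates, but would mostly inflate an already small turnover.

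The outgroups differ in having had longer to change. Even so, mistaking a gain for a loss would require independent insertion at the same site in the outgroup lineages, which is far less likely than a single rodent loss.

The supported conclusion is that intron positions have been highly stable since mouse and rat diverged, with fewer than 1% differing, and that the rare changes are mostly losses. Positions absent from the outgroups are only candidate gains. This applies to alignable coding regions of one-to-one orthologues, and need not extend to duplicated genes or rapidly evolving regions.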